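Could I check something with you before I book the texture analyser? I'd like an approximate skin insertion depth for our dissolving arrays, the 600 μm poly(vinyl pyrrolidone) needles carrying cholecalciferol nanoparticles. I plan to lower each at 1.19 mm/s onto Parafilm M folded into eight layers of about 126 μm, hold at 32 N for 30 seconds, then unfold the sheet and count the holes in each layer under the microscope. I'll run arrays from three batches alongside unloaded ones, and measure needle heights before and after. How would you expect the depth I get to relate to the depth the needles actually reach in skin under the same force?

It helps to follow one needle through the test. At 1.19 mm/s it travels its own length in about half a second, arriving as dry, glassy PVP, and then carries its share of the 32 N for 30 seconds. In either material, the surface first dents, then punctures, and then grips the widening shaft, leaving part of the needle outside.

Parafilm does deform more plastically than skin, so the needle could stop at a different depth. To spoil an approximate answer, though, the mismatch would need to exceed about one layer, or a fifth of the needle's height. Under this firm load, sharp tips readily puncture both materials, and depth is largely limited by needle shape, spacing and surface indentation. Eight-layer Parafilm is an established stand-in under these conditions, and I would expect the difference to fall within that margin. Its plasticity also helps you, because the holes persist while you unfold and count.

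The needle also meets water in skin, which it never does in film. However, most of its travel is over within a second or so, before appreciable softening, so it dissolves mainly after reaching its depth. Moisture taken up while waiting on the bench could soften it earlier, but ordinary dry storage prevents that. Your height measurements and unloaded arrays will reveal weakness from either humidity or the nanoparticles.

I would expect your Parafilm depth to be a good approximation of the depth in skin, within roughly one layer and perhaps slightly shallower. As a rough estimate, well-formed needles should pierce two layers and some or much of the third, giving about 250 to 400 μm. Report the percentage of needles piercing each layer and give the depth as a range. Go ahead and book the analyser.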